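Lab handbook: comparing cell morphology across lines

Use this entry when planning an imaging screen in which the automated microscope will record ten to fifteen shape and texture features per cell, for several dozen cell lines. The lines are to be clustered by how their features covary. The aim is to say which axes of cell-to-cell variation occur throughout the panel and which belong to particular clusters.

1. Fit all lines together by common and cluster-specific simultaneous component analysis. Separate cluster PCAs, at moderate noise, leave about half of exactly shared axes below .95 congruence despite rotation to maximize it.
2. Take the component total from prior knowledge if possible. On simulated data, this raises correct shared counts from about half to nearly nine in ten. Otherwise use a scree test on all-specific models, as for the cluster count, and also try the runner-up, because weak axes get missed.
3. Standardize within lines to remove differences in level and spread. Hold common loadings equal everywhere, with uncorrelated, unit-variance scores per line.
4. Alternate least-squares updates of scores, loadings and membership to convergence. Keep the best of 25 random partitions plus the all-specific one to limit local minima. Rotate common and specific blocks separately.
5. Record explained variance R(s) for one to all specific axes. Maximize [R(s)−R(s−1)]/[R(s+1)−R(s)] to locate the bend. With under four axes, judge fit and interpretability.
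6. Plot your own curve, adding R(0), because the ratio excludes the ends. Report the axes still common at the plateau as shared, noting that near matches can slip through.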